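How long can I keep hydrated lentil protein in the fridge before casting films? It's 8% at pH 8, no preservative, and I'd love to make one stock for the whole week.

Plan on two days at 4 °C, or three at a push, counting overnight hydration. An unpreserved 8% protein dispersion at pH 8 is a good medium for cold-tolerant bacteria, and aggregation can change your films before anything smells off. For a whole week, I'd make one stock and freeze it in portions.

1. Disperse the protein, stir for one to two hours, readjust to pH 8 and hydrate overnight in the fridge.
2. Divide it into clean containers holding one casting each. Refrigerate the first two days' portions and freeze the rest at −20 °C or below. Flat bags freeze and thaw quickly, and if your recipe includes glycerol, adding it now helps protect the protein.
3. Thaw each portion overnight in the fridge, bring it to room temperature and stir for 20 to 30 minutes. Don't refreeze it.
4. Check the pH, then do your usual heating and degassing on casting day. Preheated stock is more likely to thicken or gel in storage.

Freezing can also cause some aggregation, so compare films from fresh and thawed portions once before relying on it. If the thawed stock stays grainy or gives weaker films, weigh out the week's powder in advance and hydrate one portion each evening. That also gives every casting the same history, which is best for comparing formulations.

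If the films are only for physical testing, 0.02% sodium azide can suppress bacteria for a week, but it is highly toxic, needs hazardous waste disposal and rules out any food contact. Sorbate and benzoate do very little at pH 8.

Write the starting pH on each container and check it before readjusting. Discard any portion that has dropped by more than about 0.3 units after hydration, smells sour, or turns gassy or slimy, though passing those checks doesn't extend its life. Sediment that stirs back in easily is normal.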